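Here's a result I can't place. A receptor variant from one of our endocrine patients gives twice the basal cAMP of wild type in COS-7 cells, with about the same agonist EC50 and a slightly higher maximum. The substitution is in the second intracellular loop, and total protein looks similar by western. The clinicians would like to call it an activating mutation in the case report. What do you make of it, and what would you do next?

It may well be a mildly activating variant, but I would first rule out that more of it simply reaches the surface. Basal cAMP scales with surface receptor number, and a western of total protein cannot distinguish surface receptor from the often large intracellular pool. The slightly higher maximum fits either explanation. Constitutively active mutants often show increased agonist potency, although an unchanged EC50 doesn't exclude one. The location is plausible, since the second intracellular loop contacts the G protein.

The deciding experiment is a DNA titration of wild type and variant, with five or six doses over a roughly 30-fold range and total DNA held constant. Measure basal cAMP with 0.5 mM IBMX, and surface expression in parallel by ELISA or flow cytometry on unpermeabilized cells. Use at least three independent transfections and two sequence-verified preparations of each plasmid, since preparation quality alone can shift expression.

Subtract empty-vector cAMP, plot the remainder against surface expression, and compare slopes over the linear range. A steeper slope for the variant means more activity per receptor and supports calling it constitutively activating. If both fall on one line, the gain comes from surface abundance. That could still matter clinically, and I would then examine internalization and arrestin recruitment, which this loop can also influence.

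Run the assay without serum so that residual hormone doesn't masquerade as basal activity. An inverse agonist, if one exists, would add support by suppressing the elevated baseline. If you lack a suitable antibody or extracellular tag, whole-cell binding with a membrane-impermeant ligand can supply receptor numbers.

Meanwhile, ask the clinicians whether the phenotype suggests autonomous signaling, such as high target gland output despite a suppressed stimulating hormone. Family segregation, de novo status and rarity in gnomAD also matter, because this assay alone cannot establish pathogenicity.

If the report must go out now, I would write that "the variant approximately doubled basal cAMP in COS-7 cells, consistent with a gain of function, although surface expression was not measured."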